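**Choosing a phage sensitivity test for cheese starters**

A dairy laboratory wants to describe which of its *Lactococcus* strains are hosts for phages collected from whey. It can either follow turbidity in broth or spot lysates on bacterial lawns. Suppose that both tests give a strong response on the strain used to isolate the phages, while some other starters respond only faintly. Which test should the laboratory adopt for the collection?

**Likely difficulty.** Spot and liquid assays can disagree in phage work. In the marine alga *Ostreococcus tauri*, the unexplained gap affects weakly susceptible strains even when the isolation host gives matching results. Treat that pattern as a risk for your starters, without assuming its size or direction.

**Check.** Screen with the cheaper test, then apply the other to the faint responders and to every negative that a conclusion depends on. Use your normal bacterial protocols with the same lysates, starter cultures and temperature. Record each result separately with its dose, because a negative means only that this test detected no lysis.

**If results conflict.** Repeat both with tenfold dilutions and a phage-free filtrate control. Discrete plaques indicate propagation, but clearing only in concentrated spots leaves infection unconfirmed. If more phage produces lysis in broth, standardising the dose is the first thing to try.

**Decision.** Keep the cheaper test if the subset agrees, stating its format and dose. Use both throughout if it disagrees reproducibly or if you need the exact host range.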